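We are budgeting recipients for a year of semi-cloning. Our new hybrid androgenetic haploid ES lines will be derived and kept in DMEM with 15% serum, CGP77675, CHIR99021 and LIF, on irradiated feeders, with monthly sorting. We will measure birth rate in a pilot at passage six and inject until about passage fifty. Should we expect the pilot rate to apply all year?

You would be forecasting from a short exposure to a medium that the cells will then inhabit for months. Where a starting condition causes gradual damage, a pilot catches the culture before the cost appears.

Your pilot may well look good, but expect later birth rates to fall. Using the Src inhibitor in place of a MEK inhibitor is not enough to preserve paternal methylation at the H19 and IG differentially methylated regions. It still erodes under your conditions, most likely because of serum. Your budget would therefore promise too many pups per recipient.

Leave the inhibitors and LIF in place from plating onward, at 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Keep your serum medium for the outgrowth too, because without serum you won't get outgrowths that passage. Then, after the first or second passage, replace it permanently with serum-free N2B27 containing those same additives, and continue on feeders. Run the pilot on the switched cells, and confirm both regions by bisulfite sequencing then and later in the year.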